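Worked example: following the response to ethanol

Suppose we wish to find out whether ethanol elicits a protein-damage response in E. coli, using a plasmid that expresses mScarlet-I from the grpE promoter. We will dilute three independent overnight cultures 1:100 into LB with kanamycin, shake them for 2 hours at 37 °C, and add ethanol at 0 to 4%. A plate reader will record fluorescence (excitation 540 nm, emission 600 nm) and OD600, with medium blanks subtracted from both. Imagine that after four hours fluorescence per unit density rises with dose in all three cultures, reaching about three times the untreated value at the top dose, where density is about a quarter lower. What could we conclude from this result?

We could conclude that ethanol increases expression from the grpE promoter in a dose-dependent way, as expected if it elicits the heat-shock response to damaged proteins.

The promoter is recognised by sigma-32, which becomes more stable and active when misfolded proteins occupy the chaperones that normally restrain it. Ethanol at a few percent is a classic trigger of this system, and the trend appears in three independent cultures.

Could the cells have become brighter for some less specific reason? Dividing an unchanged signal by a density a quarter lower would give only a 1.3-fold rise. Our threefold ratio means that total fluorescence is about 2.25 times the untreated value, despite there being less biomass. Slower reporter degradation offers little, because mScarlet-I is already stable over four hours. It also matures in roughly half an hour, so much of the reporter in untreated cells should already be fluorescent, leaving little room for faster maturation to triple the signal. A general boost in expression of this size is implausible too, since ethanol at these doses tends to hinder transcription and translation. These effects could shift the exact ratio, but they are poor explanations for the rise as a whole.

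We would therefore report that ethanol induces the grpE protein-damage reporter, reaching about threefold per unit density after four hours at 4%, with modest inhibition of growth.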